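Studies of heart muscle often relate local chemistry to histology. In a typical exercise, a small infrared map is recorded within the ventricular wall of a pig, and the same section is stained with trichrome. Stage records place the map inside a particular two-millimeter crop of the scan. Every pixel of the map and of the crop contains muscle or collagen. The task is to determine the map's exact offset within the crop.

Ordinary mutual information is appropriate. It becomes misleading when candidate windows contain empty slide, since tissue clusters that coincide with glass can raise the score at a false position. Such searches need a penalty on tissue–background pairs. Here both images consist wholly of tissue, so those pairs cannot occur and the penalty would change nothing. Resample to a common pixel size, cluster each image, and calculate mutual information at every offset inside the crop. Select the highest value, and confirm that the collagen bands coincide in an overlay.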